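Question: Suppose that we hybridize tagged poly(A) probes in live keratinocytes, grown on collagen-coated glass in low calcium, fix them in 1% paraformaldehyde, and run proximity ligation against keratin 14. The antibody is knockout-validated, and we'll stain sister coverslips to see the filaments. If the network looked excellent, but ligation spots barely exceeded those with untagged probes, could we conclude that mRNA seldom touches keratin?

Best answer: Most people would ask whether the antibody recognises the right protein, but the knockout validation covers that. My concern is that one kind of measurement is being used to vouch for another. Seeing each partner shows that it survived preparation. It doesn't show that labels on the two can still be joined and amplified, so a preparation can pass the first test and do badly in the second.

For mRNA and vimentin, paraformaldehyde lowers ligation signal relative to methanol while leaving staining much the same. Crosslinking may be responsible, but nobody has established that. For keratin this is only a suspicion, though enough to make your negative inconclusive: you might dismiss a real association.

With hybridization finished before fixation, you are free to suit the protein. Fix one set your way, and another in cold methanol for 10 minutes followed by acetone for 2. Measure about 30 cells each, and repeat. Give both sets untagged-probe controls and a treatment verified to dismantle keratin filaments, and check probe volume for RNA loss. If your fixative is hiding contacts, methanol should raise the specific signal. Let the ligation readout choose, provided that RNA and filaments are retained.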